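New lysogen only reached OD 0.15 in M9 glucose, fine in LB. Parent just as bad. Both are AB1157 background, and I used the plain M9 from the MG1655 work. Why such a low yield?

AB1157 is a multiple auxotroph, so plain M9 that suits MG1655 won't support it. It needs threonine, leucine, proline, histidine, arginine and thiamine. The OD of 0.15 probably came from nutrients carried over with the inoculum, and since the parent is just as bad, there's no reason to blame the prophage.

To your M9 with 0.2 to 0.4% glucose, add either of these:

- For a defined medium, use the five L-amino acids at 100 µg/mL each, plus thiamine at 1 µg/mL.
- For easier, faster growth, use 0.2% casamino acids plus the same thiamine. Avoid this if glucose must be the only major carbon source.

Filter sterilise the stocks, add them after autoclaving, and keep the thiamine cold and dark. Wash the starter cells in M9 salts and pregrow them in the supplemented medium before measuring growth rates, which avoids a long lag coming out of LB.

Run both strains with and without supplements overnight. The supplemented cultures should reach around OD 1 or above. If they don't, try MG1655 in the same batch. If that also fails, remake the medium, checking for 2 mM magnesium sulfate and 0.1 mM calcium chloride. If it grows, check your derivative's genotype for additional requirements.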